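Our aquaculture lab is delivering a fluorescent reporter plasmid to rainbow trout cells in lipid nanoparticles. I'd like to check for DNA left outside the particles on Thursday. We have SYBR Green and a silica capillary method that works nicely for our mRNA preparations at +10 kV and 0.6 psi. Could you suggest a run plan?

Reverse the polarity to −10 kV and suppress electroosmotic flow, leaving the pressure at 0.6 psi forward. To suppress the flow, swap your NaOH wash for a minute of dynamic neutral coating solution. Free plasmid should then reach the detector well before the particles. Your mRNA settings would carry plasmid and stained particles past it together, making incomplete loading look complete.

This has been tried on few formulations, so spend part of Thursday spiking an intact sample with your plasmid. The early peak should grow in proportion to the amount added.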